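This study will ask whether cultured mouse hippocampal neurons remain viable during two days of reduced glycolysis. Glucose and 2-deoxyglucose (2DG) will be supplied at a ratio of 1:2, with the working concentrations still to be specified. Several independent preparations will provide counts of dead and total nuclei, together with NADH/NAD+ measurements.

We will start at 10 mM glucose with 20 mM 2DG, which preserves survival, and will never pool mixtures by ratio. Diluting both sugars increases death, although limited evidence fixes no threshold. Tolerance of low glucose alone will not count as clearance.

For each preparation, we will compare dead-to-total nuclear counts through 96 hours with normal medium and a glucose-matched control containing mannitol instead of 2DG. Lower NADH/NAD+ than in that control at two hours will indirectly indicate inhibition. We will adopt only a mixture that shows this decrease and matches both controls for survival.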